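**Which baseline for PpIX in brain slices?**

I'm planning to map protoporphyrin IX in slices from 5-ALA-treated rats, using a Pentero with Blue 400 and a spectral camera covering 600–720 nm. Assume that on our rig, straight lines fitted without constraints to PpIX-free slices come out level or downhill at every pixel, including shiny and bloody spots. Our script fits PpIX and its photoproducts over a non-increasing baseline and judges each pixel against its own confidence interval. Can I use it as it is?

**Best answer:** Yes. That kind of baseline causes trouble when the recorded background climbs toward the red, as it can under a surgical microscope's filtered lamp. The model then can't follow the data and probably reads weak PpIX too low, which is why one normally leaves the slope's sign open.

Your blanks settle the matter, though. Their slopes were free to go up and are level or downhill everywhere, even on glints and blood, so the constraint describes your background correctly. Keep the non-increasing baseline and the per-pixel intervals, and run the script unchanged.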